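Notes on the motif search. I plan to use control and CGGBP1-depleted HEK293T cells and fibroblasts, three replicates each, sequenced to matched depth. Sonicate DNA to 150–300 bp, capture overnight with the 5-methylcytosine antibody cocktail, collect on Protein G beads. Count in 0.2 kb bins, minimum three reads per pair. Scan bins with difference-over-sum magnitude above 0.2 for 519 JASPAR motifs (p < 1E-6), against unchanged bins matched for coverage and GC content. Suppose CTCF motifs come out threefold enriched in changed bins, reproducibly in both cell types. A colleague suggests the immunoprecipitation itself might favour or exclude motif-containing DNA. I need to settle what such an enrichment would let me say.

The antibody sees purified DNA, so bound CTCF cannot shield its sites. Sequence could still affect capture, but a fixed preference cancels in difference over sum: halving recovery in both samples leaves the ratio unchanged. Lower recovery adds noise, which your coverage matching addresses.

Antibody could be limiting, since a microgram of IgG and a microgram of these fragments are each roughly 7 pmol. Competition would favour densely methylated fragments, and GC matching doesn't fully match CpG density. However, with equal inputs that preference is largely shared, and it is unlikely to generate a reproducible threefold CTCF excess. Matching on CpG count would be an easy check.

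Counting noise matters more for individual bins. Assuming 100 million reads per sample, an average bin has roughly 13 reads per pair, giving a standard deviation near 0.28. Nearly half of such bins could cross 0.2 by chance, but against coverage-matched bins this dilutes enrichment rather than creating it.

You could therefore say that methylation changes after CGGBP1 depletion, as measured by immunoprecipitation, occur preferentially in regions containing CTCF motifs in both cell types. Capture bias is an unlikely explanation. Claiming altered CTCF occupancy would require binding data, and methylation of the motif itself would require base-resolution measurements.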